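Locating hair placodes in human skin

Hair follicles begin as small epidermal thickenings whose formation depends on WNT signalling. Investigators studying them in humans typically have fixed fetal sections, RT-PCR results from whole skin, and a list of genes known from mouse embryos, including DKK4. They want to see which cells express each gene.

The usual approach treats a PCR band as a promise of mouse-like staining, but DKK4 is too scarce to see in uncultured human fetal skin. Expect a blank and make it interpretable. Locate placodes with EDAR, and test the DKK4 probe on human explants given 250 ng/mL WNT3A and 500 ng/mL RSPO2 for about 20 hours. Include vehicle controls, since culture alone induces weak signal. If stimulated explants stain and native placodes do not, report "below detection". If neither stains, troubleshoot. Evidence remains limited, so run these controls each time.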